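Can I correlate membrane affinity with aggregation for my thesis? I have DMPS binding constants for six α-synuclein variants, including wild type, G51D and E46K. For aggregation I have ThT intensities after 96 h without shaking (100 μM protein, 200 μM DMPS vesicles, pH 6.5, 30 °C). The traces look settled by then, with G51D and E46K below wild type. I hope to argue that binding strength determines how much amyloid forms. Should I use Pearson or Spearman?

Either would inherit an aggregation ranking that may later flip. Wild type settles within a day on DMPS, but G51D can show nothing for roughly 200 h, and E46K can rest between rises until past 300 h. By 400 h, both can be at least fifty times brighter than wild type. Rebuild that axis as follows.

1. Above all, collect at least 400 h for all six proteins. Schedule 600 h at 20-minute intervals, in foil-sealed nonbinding plates containing 0.01% sodium azide.

2. Choose one gain that puts the wild-type plateau under 1% of the reader's range. A clipped late signal would look like a finished reaction.

3. Record circular dichroism at the outset, and fill extra wells for circular dichroism and electron microscopy at 200, 400 and 600 h. Include wild type, whose fibrils can thicken and gain β-sheet at constant ThT.

4. From 400 h onward, consider stopping once every variant has both risen and flattened. A sensible, though unvalidated, criterion is that each well's 12 h medians span less than 5% of its total rise across the final 100 h. Any new rise resets that window. At 600 h, extend or label unfinished wells "still rising" or "not detected".

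5. View each trace on a log axis, tabulate the midpoint and height of every transition, and rank at several common times.

6. Verify late rises using independent protein batches, stronger β-sheet signal near 218 nm and visible fibrils.

Since your claim concerns how much forms, also measure the protein left soluble and base your correlation on that. A fiftyfold brightness gap can correspond to only about double the β-sheet.

The timings come from a single laboratory, and your other variants could take longer. Let the slowest one's last transition set the duration.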